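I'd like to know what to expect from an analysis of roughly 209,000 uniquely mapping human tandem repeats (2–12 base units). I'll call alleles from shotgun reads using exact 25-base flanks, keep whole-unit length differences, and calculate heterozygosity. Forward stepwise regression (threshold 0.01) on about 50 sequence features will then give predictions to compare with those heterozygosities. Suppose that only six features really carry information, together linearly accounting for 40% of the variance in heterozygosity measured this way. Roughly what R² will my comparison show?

The comparison measures how much of the variation in called heterozygosity is reproduced by a model fitted to those same loci. It therefore includes both real signal and any noise captured during selection and fitting. The size of that noise contribution depends on the number of candidate predictors relative to the number of observations. If no feature carried information, fitting all 50 to 209,000 loci would give an R² of about 50/209,000, or 0.00024. With 40% of the variance truly explained, the excess is roughly 0.00014, and stepwise selection cannot fit better than the full model. Even if dependence among loci reduced the effective sample size tenfold, the inflation would be only about 0.001.

At a threshold of 0.01, the 44 uninformative features should contribute roughly zero or one false inclusion, while any real feature with an appreciable effect will be detected easily. Correlated features may enter as proxies for one another, which affects the interpretation of the selected list but barely changes the predictions.

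The heterozygosity values also respond to how alleles are observed. Requiring two exact flanks within a read favours shorter alleles, limited coverage adds sampling noise, and slippage errors can mimic whole-unit differences. These effects could matter for claims about true population variability. However, the stipulated 40% already refers to heterozygosity measured this way, so discounting it again for measurement error would count that error twice.

The comparison should show an R² of about 0.40, corresponding to a correlation of about 0.63 between predicted and observed values, with sampling variation of roughly a few thousandths. Held-out loci called in the same way should give essentially the same result.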